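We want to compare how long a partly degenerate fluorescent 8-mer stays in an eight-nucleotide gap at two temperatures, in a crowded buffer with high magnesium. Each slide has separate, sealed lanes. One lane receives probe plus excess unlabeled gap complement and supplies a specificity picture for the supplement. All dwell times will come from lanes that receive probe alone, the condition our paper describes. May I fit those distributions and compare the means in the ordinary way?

Yes, fit the probe-only lanes and compare their means as planned. At each temperature, extract the bound intervals and fit their distribution. If two exponentials are needed, use τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a₁ and a₂ are the fractions of events belonging to each component.

Extra work would be needed if you wanted these numbers to describe a solution containing competitor. With this sort of probe, gap and buffer, excess matched competitor can shorten measured dwells even though no toehold was designed. That finding has limited support and varies between labs, so someone making that transfer should check dwells at their working competitor concentration.

You are making no such transfer. The unlabeled strand is confined to its own sealed lane, and that lane contributes only a picture. Whether it dims because visits become scarcer or briefer has no bearing on the traces recorded elsewhere on the slide.

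Skip the competitor titration, and report the two means as measured dwell times for probe alone in your stated buffer.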